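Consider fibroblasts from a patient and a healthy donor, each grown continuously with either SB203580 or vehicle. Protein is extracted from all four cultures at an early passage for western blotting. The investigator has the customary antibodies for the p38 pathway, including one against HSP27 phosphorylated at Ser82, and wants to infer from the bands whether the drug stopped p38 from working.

Phosphorylation proceeds from p38 to MK2 to HSP27, so, schematically:

Ser82 signal = MK2's contribution + other kinases' contributions.

Blocking p38 removes only the first term. Wherever the second dominates or compensates, the signal persists. This may explain why it can hold steady in Rothmund–Thomson fibroblasts yet fall in normal cells, although the mechanism is unproven.

Measuring one step earlier avoids that second term. Phosphorylation by p38 slows MK2's migration, creating a doublet near 45–50 kDa. Therefore, blot total MK2 in all four lysates. Inhibition erases the upper band seen with vehicle and spares the lower.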